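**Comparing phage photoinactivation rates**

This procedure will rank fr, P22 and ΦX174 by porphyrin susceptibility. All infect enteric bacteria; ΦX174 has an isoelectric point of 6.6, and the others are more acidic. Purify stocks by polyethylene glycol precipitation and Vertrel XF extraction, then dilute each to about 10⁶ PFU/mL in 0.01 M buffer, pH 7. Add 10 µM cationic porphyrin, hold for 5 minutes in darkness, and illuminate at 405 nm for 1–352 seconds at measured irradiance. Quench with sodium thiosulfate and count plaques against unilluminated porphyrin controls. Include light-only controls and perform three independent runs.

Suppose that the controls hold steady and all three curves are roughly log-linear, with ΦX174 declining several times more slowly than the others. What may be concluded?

The feature I would examine first is that pH 7 lies close to ΦX174's isoelectric point, so it might clump. A clump yields a plaque until its last member is inactivated, which could mimic resistance. At 10⁶ particles per mL, however, a diffusion-limited collision constant of roughly 10⁻¹¹ mL per second gives about a day between encounters, compared with your eleven minutes at most. Even tenfold more particles than plaque-forming units would leave little aggregation. Clumps carried over from polyethylene glycol precipitation are possible, but enough to cause a severalfold slowdown would usually produce a shoulder or tail, which your curves lack.

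Next, could anything run out during the longer exposures? The porphyrin supplies about 6 × 10¹⁵ molecules per mL, billions per infectious particle, so binding cannot deplete it. Dissolved oxygen is roughly 250 µM, and in clean buffer most singlet oxygen simply relaxes back. Serious bleaching or oxygen depletion would also flatten the ΦX174 curve progressively. The porphyrin does attenuate the light, but equally for all three in the same geometry. Singlet oxygen lasts only microseconds, so exposure effectively ends with the illumination, even at one second.

Finally, a nearly neutral ΦX174 may attract less cationic porphyrin than the more acidic phages do. Since singlet oxygen travels only around a hundred nanometres, this could matter severalfold. It would be part of the phage's real susceptibility to this treatment, though, so it limits the explanation without undermining the ranking.

With both controls steady, you may conclude that inactivation requires porphyrin plus light, and that ΦX174 is several times less susceptible than fr and P22 under these conditions. Report the slopes as rate constants per unit light dose. Weaker electrostatic binding is a plausible explanation, but these phages also differ in capsid and genome, so the comparison does not establish it.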